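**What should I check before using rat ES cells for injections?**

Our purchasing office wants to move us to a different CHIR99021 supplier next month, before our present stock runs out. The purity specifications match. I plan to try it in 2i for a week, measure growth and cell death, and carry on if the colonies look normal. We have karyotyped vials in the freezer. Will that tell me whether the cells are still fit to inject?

A pass based on growth could approve a culture in which half or more of the cells are aneuploid. Changing CHIR99021 source can do that to rat ES cells within three passages, with matching labels and no obvious extra death. Contaminants might add GSK3 inhibition or act some other way, but the cause hasn't been established.

Keep your working cells in the current product and do this:

1. Set aside proven inhibitor and frozen cells that have never met the new product. Decide what euploidy you need and how much loss is unacceptable.
2. Split one karyotyped vial between old and new CHIR99021, both at 3 µM with 0.5 µM PD0325901.
3. Passage every 48 hours, at least three times.
4. Karyotype about 55 metaphases per culture, ideally blind. Record supplier and lot.
5. Call the old and new euploid fractions a and b, and the numbers scored m and n. The approximate 95% interval for the drop is (a − b) ± 1.96 × √[a(1 − a)/m + b(1 − b)/n].
6. Reject the new product if euploidy clearly falls. If both cultures are poor, investigate the stock, shared reagents and spreads. If you can't tell, thaw again and count more metaphases.

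Is this guaranteed to work? No. Staying with a proven product does keep more cells euploid than using a harmful one, but expect about a sixth to a third to be aneuploid anyway. The test should usually detect a 25-point drop, may miss a smaller one, and cannot explain either. It also remains open whether the problem belongs to a supplier or a single lot, so consider testing future lots.

If any working cells have already grown in a product that fails, restart from unexposed stock in the proven one, because recovery isn't established. Tell purchasing to switch only when the new culture meets your threshold and the interval excludes your unacceptable loss.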